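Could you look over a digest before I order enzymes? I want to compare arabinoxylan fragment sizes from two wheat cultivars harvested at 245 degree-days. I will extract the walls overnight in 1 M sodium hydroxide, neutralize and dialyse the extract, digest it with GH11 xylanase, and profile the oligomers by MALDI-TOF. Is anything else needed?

Xylanase alone is the usual choice, and it falls short when you seek ferulate in young wheat sections. There, in at least one cultivar, acetylated fragments put isotopes at the feruloylated masses, and the faint peaks assigned to ferulate show only with acetylxylan esterase added. Your sodium hydroxide extraction, however, removes both acetyl and feruloyl esters, and you only want fragment sizes. An esterase would have nothing to do. Order just the xylanase, digest both extracts identically, and compare the pentose series at its 132 Da spacing.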